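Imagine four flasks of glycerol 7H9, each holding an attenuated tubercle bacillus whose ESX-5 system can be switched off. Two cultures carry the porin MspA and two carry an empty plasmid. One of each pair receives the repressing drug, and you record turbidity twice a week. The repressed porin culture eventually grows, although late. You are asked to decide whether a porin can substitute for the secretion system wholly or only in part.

Before answering, repeat all four flasks in broth prepared without copper and zinc salts. People remember that MspA admits copper, but the ordinary zinc in 7H9 is also enough to delay this strain. The ordinary iron is harmless to it. Look at your drug-free pair: if the porin culture trails there too, suspect metals. Wild type carrying MspA would miss this, because it grows normally. Score rescue against unrepressed controls in the modified broth. Our knowledge comes from a single conditional strain, so test yours by restoring one metal at a time.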